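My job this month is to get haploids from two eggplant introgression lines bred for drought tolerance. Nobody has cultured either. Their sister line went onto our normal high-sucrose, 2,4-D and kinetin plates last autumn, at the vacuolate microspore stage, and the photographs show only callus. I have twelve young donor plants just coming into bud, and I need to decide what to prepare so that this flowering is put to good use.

Pouring our normal plates would be easiest, but the sister line suggests I could spend every bud on callus. Correct staging will not rescue an unsuitable medium.

I will lead with an auxin-free recipe that can turn such material towards direct embryos: 2.2 g/L MS including vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. It has not been widely validated, so I will check it against our usual plates, using three sets of 15 anthers per line per medium.

After staging each line microscopically, I will refrigerate buds at 4 °C for 24 hours, sterilise them and plate anthers hollow side down. Eight days in the dark at 35 °C come next, then 25 °C with 16 hours of diffuse light. After induction I will renew them on R medium every 15 days, moving cotyledonary embryos to hormone-free half-strength MS.

At one month I will tally embryos separately from callus and commit the remaining buds to the medium giving more normal embryos. Flow cytometry and donor markers will establish their origin.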